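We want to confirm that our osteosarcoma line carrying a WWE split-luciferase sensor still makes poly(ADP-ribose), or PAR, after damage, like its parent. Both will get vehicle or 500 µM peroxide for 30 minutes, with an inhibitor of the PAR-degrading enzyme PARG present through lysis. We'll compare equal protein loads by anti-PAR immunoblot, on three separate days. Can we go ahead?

**Best answer:** Most people would worry about the polymer disappearing before you collect it, but your PARG inhibitor covers that.

What caught my eye was a harsh treatment applied to cells containing a reporter enzyme. When a treatment impairs signal production, the process being followed seems to shrink. With this sensor, peroxide above about 50 µM suppresses luminescence, probably by oxidative interference, so your dose could make a working line look dead in a plate reader.

For that to mislead you, though, your conclusion would have to rest on the sensor's light. Yours rests on an antibody binding the polymer itself. The luciferase may well be dimmed in those dishes without changing a single band. Several hundred micromolar is a normal immunoblot dose, so run it as written.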